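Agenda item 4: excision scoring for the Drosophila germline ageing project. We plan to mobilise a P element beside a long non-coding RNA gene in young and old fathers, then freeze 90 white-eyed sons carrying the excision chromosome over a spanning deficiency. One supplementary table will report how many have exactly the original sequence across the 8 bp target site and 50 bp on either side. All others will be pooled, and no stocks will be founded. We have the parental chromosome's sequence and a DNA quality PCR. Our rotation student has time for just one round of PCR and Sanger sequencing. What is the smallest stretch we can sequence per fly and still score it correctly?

Excision screens usually use long amplicons and several primer pairs because they are hunting for deletions, whose breakpoints must be mapped before a stock is worth keeping. Here I only need to know whether 108 bases are exactly right. A deletion that removes a primer site gives no band, and a large P remnant gives a longer band or none. Both belong in the pooled class, so a short amplicon loses nothing, and the quality PCR separates these from bad DNA.

Could a normal sequence come from the wrong template? In an ordinary heterozygote the intact homologue would amplify and make a deletion look precise. These sons carry a spanning deficiency, so primers this close to the site should see only the excision chromosome. Repair from the father's homologue could have restored the site, but the table reports sequence regardless of mechanism. A copied polymorphism within the window counts as a mismatch, and an identical copy counts as original. A lesion farther away would matter for a rescue stock, but falls outside this definition.

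The reference is the parental sequence with the element removed and one copy of the 8 bp target retained. Small footprints can look normal on a gel, but will be obvious in a single-allele trace. What really sets the length is Sanger chemistry, since the first 30 to 50 bases after the primer read poorly. Two 20-base primers, a 60-base lead-in, the window and about 40 trailing bases come to roughly 250 bp, comfortably covered in one direction.

I would amplify about 250 bp and sequence it once, with the sequencing primer ending about 60 bases before the 108 bp window. Score a fly as original only if all 108 bases read cleanly and match. Pool mismatches, wrong-sized bands and absent bands from good DNA, leaving bad DNA and unreadable traces unscored. I am confident this is enough for the table.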